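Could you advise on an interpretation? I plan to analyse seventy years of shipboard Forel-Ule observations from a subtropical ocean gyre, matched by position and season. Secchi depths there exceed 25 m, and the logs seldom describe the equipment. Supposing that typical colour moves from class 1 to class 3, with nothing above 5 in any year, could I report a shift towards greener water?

With a long record from undescribed equipment, I first ask whether the measurable range could have grown, since lifting an upper limit can imitate a rise. That may happen with this scale, which combines the Forel set (1-11) and the Ule set (12-21). Crews with only the first would have logged brown water as 11 or less, or left a blank, so turbid years lacking high classes are probably capped and should be excluded.

For that to distort a record, however, the water has to go beyond class 11. Yours is very clear, and its colours would sit far below that limit. An observer would choose the same tube whether or not the Ule set was aboard. Keep all the years, run your usual trend test, and report the greening with its uncertainty.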